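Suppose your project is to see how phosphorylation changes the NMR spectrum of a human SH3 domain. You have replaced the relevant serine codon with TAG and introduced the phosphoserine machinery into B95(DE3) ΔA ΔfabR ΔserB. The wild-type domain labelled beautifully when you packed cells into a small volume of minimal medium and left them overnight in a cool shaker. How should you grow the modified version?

Start the cells sparse in complete labelled medium, and keep them warm. That means a hundredfold dilution of your starter, induction at OD600 0.6–0.8 and expression at 37°C. Why abandon a recipe that worked? Your strain has no release factor 1 to stop translation at TAG, so ordinary tRNAs can step in. The old recipe still delivers lots of protein, but perhaps only one molecule in ten carries phosphate. Now you can hope for eight or nine. Those figures have narrow support, so measure your own shifted fraction on a Phos-tag gel.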